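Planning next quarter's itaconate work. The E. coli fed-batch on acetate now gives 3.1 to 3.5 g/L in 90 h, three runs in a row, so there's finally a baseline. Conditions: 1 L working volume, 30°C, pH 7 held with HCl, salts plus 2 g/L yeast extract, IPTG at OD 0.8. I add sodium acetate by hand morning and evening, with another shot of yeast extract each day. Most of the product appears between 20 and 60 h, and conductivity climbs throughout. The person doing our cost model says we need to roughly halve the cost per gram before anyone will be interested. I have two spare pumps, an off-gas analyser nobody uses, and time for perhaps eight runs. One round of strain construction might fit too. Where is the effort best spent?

I'd put the effort into feeding acetic acid on pH demand. Consuming acetate raises the pH, so the acid can replace both the HCl and most of the sodium acetate. At present those two accumulate as sodium chloride, which fits the rising conductivity and may explain the stall at 60 h.

Use three runs to establish this. Start with your usual sodium acetate charge, put roughly 30% acetic acid on the acid line, and aim for 2 to 4 g/L residual acetate. Itaconate formation and ammonium uptake both reduce acid demand, so a pH-stat alone can gradually starve the culture. Use one spare pump for a slow ammonium acetate top-up, adjusted against daily acetate and ammonium readings. Calibrate and connect the off-gas analyser, since falling CO2 output gives early warning of starvation.

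Meanwhile, run flasks with and without acetate, since yeast extract can supply product carbon and flatter your yield. Do the same in defined medium with vitamins, including thiamine and nicotinic acid, and a single 0.9 g/L dose of aspartate, which can get E. coli started on acetate without extract. That depends on the strain and may not work for itaconate, so compare titers after subtracting each acetate-free control.

Spend the next two reactor runs on productivity. Grow to OD 3 to 5 before inducing, keep dissolved oxygen above 30%, and harvest when production flattens. Even your present titer reached at 60 h would give 50% more product per hour. Then use one run for the defined medium if it held up in flasks, or otherwise to halve the yeast extract, delivered through the second pump. Keep two to confirm the best conditions.

Before starting, have your modeller rank titer, yield, time and medium cost. At 3 g/L, I'd expect recovery and reactor time to dominate, so aim for at least 7 g/L and keep the yeast extract if cutting it costs titer.

Let the first runs choose the strain work. If production still stops while salt is low and respiration is healthy, check plasmid retention and soluble CadA, and stabilise expression if either has fallen. A constitutive promoter would also remove the IPTG cost. If both hold up, try turning down isocitrate dehydrogenase to spare precursor, keeping the glyoxylate shunt intact because growth on acetate needs it.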